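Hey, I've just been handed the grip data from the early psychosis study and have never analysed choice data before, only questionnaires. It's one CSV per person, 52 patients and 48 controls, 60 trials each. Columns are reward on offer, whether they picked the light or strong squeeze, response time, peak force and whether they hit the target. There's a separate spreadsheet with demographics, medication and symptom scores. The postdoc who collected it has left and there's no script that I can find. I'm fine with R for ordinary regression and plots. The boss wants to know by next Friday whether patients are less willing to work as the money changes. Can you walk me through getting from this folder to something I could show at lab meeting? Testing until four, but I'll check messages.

Friday is realistic. You need one plot and a mixed logistic regression, which is ordinary logistic regression allowing for repeated choices per person.

1. Stack the files with readr::read_csv(files, id = "file"), extract IDs from the filenames and join the spreadsheet. Expect 100 people and 6,000 rows.
2. Code strong as 1 and light as 0, checking against peak force. Drop missing choices, but keep failed squeezes, since the choice still counts. Add trial number, standardise it and reward, and make controls the reference group.
3. Calculate each person's proportion of strong choices at each reward, then plot group means with confidence intervals. That's your main slide.
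4. Using lme4, fit glmer(strong ~ group * reward_z + trial_z + (1 + reward_z | id), data = d, family = binomial). If it won't converge, try the bobyqa optimiser.
5. Read group as the difference at average reward. The interaction answers your boss's question, with a negative value meaning patients respond less to increasing money.
6. Count always-strong and always-light choosers in each group. Extra always-strong patients can flatten the group's curve and hide a high-reward deficit, even in a mixed model. Not every sample has this, so check yours. If you find any, show results with and without them, keeping the full sample primary.
7. Compare target hit rates between groups, then rerun adjusting for age and sex. Leave symptoms and medication for a patients-only follow-up.

If the model stalls, compare each person's high-reward minus low-reward proportion between groups with a t-test. Also ask today whether the protocol scaled force to each person's maximum, because otherwise weakness could look like unwillingness.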